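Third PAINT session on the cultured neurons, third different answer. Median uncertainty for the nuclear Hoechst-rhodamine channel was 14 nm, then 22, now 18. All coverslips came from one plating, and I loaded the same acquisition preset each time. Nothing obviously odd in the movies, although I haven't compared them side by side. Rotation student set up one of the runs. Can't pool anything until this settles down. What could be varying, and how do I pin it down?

My best bet is background from free dye, set by the actual probe concentration and the illumination angle, neither of which a preset usually controls. Nuclei sit above the glass, so small changes in HILO angle or focal depth alter both signal and background. Hoechst-rhodamines also stick to plastic, making nanomolar dilutions unreliable. Next I'd suspect delivered laser power, then buffer differences or sample ageing. The order of 14, 22 and 18 nm argues against simple deterioration.

Start with the data you have. Compare the movie metadata for exposure, gain and readout mode, then reanalyse all three with identical settings and the correct camera calibration. Uncertainty is a calculated number, so a wrong gain or different threshold can shift it without any change in the sample. Ask the student to walk you through their setup, and do the same for your own runs.

Then compare photons per localisation, background, fitted spot width and event density within nuclei. Higher background with more events points to more dye. Higher background with similar event density suggests the illumination angle. Photons and background falling together suggest less excitation, whereas dimmer spots with unchanged background suggest the buffer. Wider spots indicate focus, depth or an oil bubble. If photons alone were responsible, going from 14 to 22 nm would take roughly a 1.5 to 2.5-fold drop, which should be obvious.

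Check which buffer each run used, because Hoechst conjugates of JF503, JF549 and JF646 are brighter in Tris with cysteamine (MEA) than in PBS in fixed bacteria. That may not hold in neurons, so if yours are fixed and the recipes differed, compare photons per frame on one field in each buffer.

For the next run, dilute dye freshly from single-use DMSO aliquots in low-binding tubes, use one buffer batch, and fix the equilibration time. Warm up the lasers, measure power at the objective, and record the angle and height above the glass. Take a bead image and a short test movie before committing. If the cause remains unclear, image all three coverslips in one sitting with the same solution. Differences that persist belong to the samples.

You may still be able to use all three sessions. Check precision by nearest-neighbour analysis, match the better datasets to the worst, and keep session as a factor, provided each contains all your conditions.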